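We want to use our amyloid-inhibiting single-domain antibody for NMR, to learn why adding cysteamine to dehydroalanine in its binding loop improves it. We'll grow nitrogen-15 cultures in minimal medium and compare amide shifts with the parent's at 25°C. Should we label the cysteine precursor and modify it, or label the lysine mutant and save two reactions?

You would be explaining an effect through a substitute that isn't known to show it. Copying a reaction's intended change can omit its incidental ones, and those may be the explanation you're after.

Addition to dehydroalanine yields D and L epimers and might reshape the loop. Neither has been shown to cause the gain, but an all-L mutant could hide both. On the limited evidence available, lysine can lack the improvement even when chemically treated. You might then attribute potency to shifts in a protein that has gained none.

Label and modify the precursor, since the gain is established only for that product. Confirm conversion by LC-MS and assay the actual NMR batch, because its mass won't report the epimer ratio. If you still want the shortcut, first titrate unlabeled parent, adduct, mutant and treated mutant together, and require the mutant to match the adduct's dose response and mechanism.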